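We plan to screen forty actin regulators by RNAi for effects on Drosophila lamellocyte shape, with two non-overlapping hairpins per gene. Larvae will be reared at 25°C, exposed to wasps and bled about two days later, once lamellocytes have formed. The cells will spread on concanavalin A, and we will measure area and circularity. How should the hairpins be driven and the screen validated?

Off-target silencing is the familiar worry, but requiring both hairpins to agree largely answers it. More important is how quickly the cells arise. RNAi stops a protein from being replenished and leaves existing molecules alone, so a cell that forms in a hurry may still be living on its old supply when it is examined.

Here, the marker drivers atilla-Gal4 and msnF9-Gal4 would start silencing only during differentiation. That probably leaves too little time for stable proteins to decay, and real regulators could be scored as irrelevant.

Use Tep4-Gal4 (Bloomington 76750). Although known as a progenitor driver, it is also active in lamellocytes, more strongly than atilla-Gal4, and it can deplete protein there while sparing plasmatocytes. Include luciferase RNAi as the negative control, and frl, Rac2 or Cdc42 RNAi as the positive control, which makes lamellocytes stellate. Avoid WAVE and Arp2/3 for this purpose, since their knockdown leaves lamellocytes looking normal. Before accepting a negative result, stain for the target wherever an antibody exists. The signal should largely vanish from lamellocytes and persist in the plasmatocytes beside them.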